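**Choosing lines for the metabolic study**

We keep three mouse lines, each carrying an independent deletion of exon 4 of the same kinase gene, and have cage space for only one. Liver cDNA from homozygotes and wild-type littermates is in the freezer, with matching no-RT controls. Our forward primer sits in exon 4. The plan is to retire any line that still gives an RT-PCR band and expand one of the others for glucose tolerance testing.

Retire no line on a band alone. Transcribed retrocopies, which are spliced mRNAs reinserted into the genome, can retain both primer sites and give true nulls a wild-type-sized band despite clean no-RT controls.

1. Search the genome with the spliced mRNA first, because intronless copies survive the deletion.
2. Align any copies with the parent to find distinguishing bases.
3. Sequence several clones of each knockout product, because bands can be mixtures.
4. Keep lines yielding only copy sequence eligible. Investigate parental sequence, which suggests contamination, misgenotyping or incomplete deletion.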